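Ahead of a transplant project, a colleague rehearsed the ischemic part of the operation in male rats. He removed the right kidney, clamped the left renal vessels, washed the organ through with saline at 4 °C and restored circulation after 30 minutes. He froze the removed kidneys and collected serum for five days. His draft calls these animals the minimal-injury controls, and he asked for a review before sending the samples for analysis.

Creatinine in these samples will reflect three events: lost blood flow, vessel surgery and exposure to the flush. The first is mild at 30 minutes, with function normally improving by day 3 and necrosis largely gone around day 5. Cold saline can raise the peak and keep the kidney damaged through day 5, perhaps because cells with failing sodium pumps swell in unbuffered salt solution. These rats therefore cannot be assumed to represent minimal injury.

The main correction is to change the fluid. Use a preservation solution such as histidine-tryptophan-ketoglutarate (HTK) at 4 °C. Merely bringing saline up to 15 °C is likely to leave the harm about the same, while HTK does best when colder.

Reports from different laboratories conflict, and the supporting evidence comes from male rats without actual transplantation, so he should verify this locally.

First, he should run both fluids at both temperatures, alongside sham, clamp-only and unflushed incision-and-repair groups. Ischemia must last equally long in all but the shams.

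Second, he should pilot saline against clamping to obtain the day 1 creatinine difference, d, and standard deviation, s. For a two-sided test with α = 0.05 and 80% power, he needs roughly 16(s/d)² + 1 rats per group. If d is 1.5 times s, that rounds up to nine, before losses.

Third, he should measure creatinine and urea before surgery and on days 1, 3 and 5, with tissue cohorts for necrosis at each postoperative point. The later sections will discriminate best.

Fourth, any ezrin blot should use the removed kidney as its reference and protein disulfide isomerase for loading, since chilling may affect actin and tubulin.

Finally, he should confirm normal shams and day 3 recovery in clamped rats. If saline then does worse than HTK under identical surgery, the fluid is implicated. That would not show that HTK is better than leaving the blood in place.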